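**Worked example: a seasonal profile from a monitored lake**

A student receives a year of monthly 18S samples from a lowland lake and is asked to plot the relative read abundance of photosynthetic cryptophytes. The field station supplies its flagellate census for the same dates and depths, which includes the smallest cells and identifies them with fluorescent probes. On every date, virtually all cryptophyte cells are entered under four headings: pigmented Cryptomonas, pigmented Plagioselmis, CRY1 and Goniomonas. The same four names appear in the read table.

First establish whether cryptophytes without plastids occur outside the known heterotrophs, CRY1 and Goniomonas. Where such cells are common, their reads can apparently pass as photosynthetic genera, and the curve must instead be drawn from counts of plastid-bearing cells.

Here the census covers every sample and shows that virtually all the remaining cryptophytes are pigmented. Ordinary taxonomic filtering is therefore appropriate. The student should exclude CRY1 and Goniomonas, add the Cryptomonas and Plagioselmis reads, divide by all eukaryotic reads, and plot the result by month and depth. No further microscopy is needed.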